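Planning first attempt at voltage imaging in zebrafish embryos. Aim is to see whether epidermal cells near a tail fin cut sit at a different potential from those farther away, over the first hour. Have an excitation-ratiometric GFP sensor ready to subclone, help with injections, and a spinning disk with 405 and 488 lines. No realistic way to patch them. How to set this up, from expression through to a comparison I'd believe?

I'd inject sensor mRNA, cut at 2 days post fertilization, and compare near and far 488/405 ratios within each fish. Without patching, report ratio changes rather than millivolts.

- Subclone into pCS2+, make capped SP6 mRNA, and try 50, 100 and 200 pg at the one-cell stage. Check membrane signal in both channels against uninjected siblings. If it fades too early, use Tol2 with the krt4 promoter, whose mosaic labeling also separates neighboring surface cells.
- Anesthetize in about 160 mg/L buffered tricaine and mount in 1% low-melting agarose with the tail freed, at 28 °C. Use E3 without methylene blue, and keep it consistent, since isotonic media suppress early wound signaling.
- With a 40x water objective if available, take a five-minute baseline, cut beyond the notochord, and collect shallow stacks every one to two minutes. Acquire both excitations at each plane because the wound edge moves, and keep 405 power low.
- Trace a narrow membrane band in the 488 image and use the same pixels in both channels. Check it against the 405 image and exclude stretches touching internal spots. Sensor inside cells can be bright at 405 yet nearly invisible at 488, lowering the ratio regardless of voltage, and subtracting background from uninjected siblings won't remove it.
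- Correct each channel for background and uneven illumination, then divide summed membrane intensities. Define zones beforehand, perhaps within 50 µm and beyond 150 µm, and normalize cells to their own baselines. Compare the same cell layer, using propidium iodide to exclude ruptured cells.

Three controls would make me believe it:

- Uncut fish imaged identically reveal bleaching and positional differences.
- A voltage-insensitive version of the sensor should show no gradient. This matters most, because wounds can change pH, which affects GFP ratios. If you lack one, image a pH reporter in siblings.
- Depolarizing with high potassium plus gramicidin at the end should move the ratio and shrink the difference. Intact skin limits access, so confirm that far cells respond too.

Pilot with five fish, then plan on roughly 10 to 15 per group across three clutches, treating each fish as one replicate. Alternate which way the tail points so that uneven illumination can't masquerade as a wound gradient.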